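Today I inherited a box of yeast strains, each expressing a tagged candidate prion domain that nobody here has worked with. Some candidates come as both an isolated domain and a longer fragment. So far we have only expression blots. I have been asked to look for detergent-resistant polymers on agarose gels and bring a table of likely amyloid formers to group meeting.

Above all, I need an unheated and a boiled lane for every construct, and I will count a polymer smear in either. If I demanded the textbook smear that melts to monomer, I would lose amyloids that partly survive boiling, along with any that need boiling to get into the gel. Those behaviors are documented only qualitatively, from one ortholog, so my own pairs will have to tell me whether they occur here. Short and long versions can differ, so each gets its own pair.

I will clear lysates at just 1,600 g for 10 minutes to keep large aggregates. Then I will add sample buffer to a final 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol, and divide each sample. One half sits on the bench and the other in boiling water, both for about 7 minutes. They go in adjacent lanes of 1.8% agarose with 0.1% SDS, with a soluble control and a heat-sensitive amyloid control. The wells stay on for the transfer.

Before scoring, I must see that the amyloid control collapsed, or persistent smears could just mean poor heating. My table will then use these calls:

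- An unheated smear that disappears on boiling is conventional amyloid.
- A smear that remains or first appears after boiling is heat-resistant amyloid, even beside a blank lane.
- Monomer alone in both lanes means none was detected, although liquid condensates would look the same.
- No migrating protein in either lane sends me back to check expression, clearing losses and transfer.

SDS resistance is not structural proof. For positives, I will look in cells for assemblies that stain with thioflavin T and survive 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. I need both, since gel-like condensates can withstand hexanediol. Beside each negative I will note the strain and expression conditions, because some domains need a resident prion to nucleate.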